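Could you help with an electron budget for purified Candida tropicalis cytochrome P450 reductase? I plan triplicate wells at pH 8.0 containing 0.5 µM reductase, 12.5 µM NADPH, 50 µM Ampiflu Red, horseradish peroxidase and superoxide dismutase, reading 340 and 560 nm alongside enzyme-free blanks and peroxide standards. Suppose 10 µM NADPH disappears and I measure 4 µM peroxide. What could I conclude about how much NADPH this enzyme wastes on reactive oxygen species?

The tempting calculation is 4 divided by 10, or 40% wasted, since one NADPH supplies the two electrons for one peroxide. Superoxide does not alter that ratio, because one NADPH makes two superoxides, which dismutate to one peroxide.

But where would the other 6 µM go? You have supplied no P450 or other intended acceptor. The FAD and FMN in 0.5 µM reductase can hold at most about 1 µM NADPH's worth of electrons, and these flavins are not expected to reduce oxygen to water. Without the detection reagents, nearly all sustained turnover should end in peroxide.

With those reagents in the well, the enzyme has other options. The reductase can reduce resorufin, the coloured product you are measuring, which consumes NADPH and bleaches the signal. Reduced resorufin can then react with oxygen and cycle again. NADPH can also reduce the radical intermediates of the peroxidase reaction, so that it is consumed while less colour forms. With micromolar dye product and only 12.5 µM NADPH, these routes could distort a large part of your budget. Superoxide dismutase does not prevent dye reduction, and neither enzyme-free blanks nor ordinary standards contain the reductase that causes it.

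Run the reductase with NADPH alone, following 340 nm until the NADPH is exhausted. Then remove or inactivate the enzyme and add the detection mixture. Carry a known peroxide spike through the same steps to check recovery, which will also reveal any contaminating catalase.

From the present design, you could say only that you detected 0.4 peroxide per NADPH consumed, and not that the enzyme wastes 40%. With oxygen as the sole acceptor, the true fraction should be near 100%. To measure waste during useful catalysis, you would need to add a P450 and its substrate and quantify the product too.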